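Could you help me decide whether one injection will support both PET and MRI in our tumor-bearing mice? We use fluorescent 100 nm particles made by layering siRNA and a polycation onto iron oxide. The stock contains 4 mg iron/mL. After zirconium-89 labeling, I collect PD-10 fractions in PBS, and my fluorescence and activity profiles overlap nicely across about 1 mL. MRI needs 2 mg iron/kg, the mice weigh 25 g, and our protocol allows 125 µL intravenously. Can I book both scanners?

Those profiles arise because anything too large to enter the resin's pores elutes early. Single particles and aggregates can therefore share a peak, and desalting into PBS can itself generate micron-sized aggregates from complexes like yours. Injecting that pool could send part of your iron to the lungs.

Hold the booking until you have done a nonradioactive run. Put the pool through a sterile 0.22 µm PVDF filter, then determine its iron concentration using fluorescence standards made from your stock. Around four fifths should pass, though that estimate rests on one particle platform and needs checking. Measure size after each stage, accepting a single final population with polydispersity below about 0.3. Confirm on a gel that siRNA is released only with heparin.

Your decision follows from volume = dose per kilogram × body mass ÷ filtrate concentration. Each mouse needs 0.05 mg iron, so the filtrate must contain at least 0.4 mg/mL. A plausible twentyfold drop from stock would leave 0.2 mg/mL and require 250 µL, twice your limit. In that case, load more particles and rehearse again. On imaging day, filter, reassay, and verify that the volume also carries enough activity.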